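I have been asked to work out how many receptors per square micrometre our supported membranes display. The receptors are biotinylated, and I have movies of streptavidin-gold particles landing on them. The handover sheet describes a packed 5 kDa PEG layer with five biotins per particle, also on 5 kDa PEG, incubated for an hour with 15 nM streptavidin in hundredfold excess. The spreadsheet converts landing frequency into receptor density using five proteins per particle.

I can't trust that five. Equal-length neighbours hide biotin, potentially slowing association to 10²–10³ M⁻¹s⁻¹. Then 5 × [1 − exp(−kCt)] gives only about 0.03–0.3 proteins per particle. Most probes would be empty, and I would badly underestimate receptor density.

That range is rough, so I need a functional check. I'll remake the probes with 3 kDa background PEG and raise streptavidin until capture on a biotin surface plateaus. Comparing blank-subtracted initial rates, at matched particle concentrations and well below the transport limit, will estimate the old loading. Then I'll repeat the movies with saturated probes.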